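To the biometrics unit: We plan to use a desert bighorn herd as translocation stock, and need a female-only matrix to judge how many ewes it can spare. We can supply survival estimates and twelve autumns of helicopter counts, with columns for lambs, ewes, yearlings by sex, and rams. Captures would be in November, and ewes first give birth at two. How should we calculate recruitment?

Reply: Your counts ask someone with a brief view to separate classes that look much alike. When members of one class slip into another, any rate calculated per head of the receiving class is diluted. Multiply that rate by the true members alone, and some of the output disappears.

Here, yearlings of both sexes are probably entering the ewe column, in a share that changes between flights. Having columns for them doesn't mean that they all got there. Lambs per recorded ewe, applied only to breeders, would then understate growth, and you might withhold animals that the herd could spare. The evidence for this is mostly indirect, so see whether your female yearlings often fall short of half the previous year's lambs times their survival.

We suggest a ratio that stays the same wherever the yearlings were written down. For each autumn, calculate R as lambs divided by ewes plus all yearlings, whether male, female or unclassified. Then calculate female lambs as 0.5 × R × (A + 2Y), where A and Y are modeled adult and yearling females at the same census as the lambs. Yearling females count twice, although they have no lambs, once for themselves and once for the males that your matrix omits. Keep the 2 unless independent data show that your flights encounter the yearling sexes unequally.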